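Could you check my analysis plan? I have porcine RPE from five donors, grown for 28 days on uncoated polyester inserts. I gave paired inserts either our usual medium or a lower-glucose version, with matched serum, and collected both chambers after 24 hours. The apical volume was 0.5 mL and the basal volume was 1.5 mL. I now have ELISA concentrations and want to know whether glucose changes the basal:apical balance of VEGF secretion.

Go ahead with the VEGF ratio. Subtract the medium blank, then calculate (basal concentration × 1.5) ÷ (apical concentration × 0.5) for each insert. Compare log ratios between media within each donor, and report both amounts too.

This ratio can mislead when short collections are used to rank polarity across coatings, because polarized cells on coated membranes can read flat or reversed. That job calls for quantified BEST1 localization. Your inserts are all uncoated, so no coating can distort the comparison, and your day-long collection directly addresses your question about secretion.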